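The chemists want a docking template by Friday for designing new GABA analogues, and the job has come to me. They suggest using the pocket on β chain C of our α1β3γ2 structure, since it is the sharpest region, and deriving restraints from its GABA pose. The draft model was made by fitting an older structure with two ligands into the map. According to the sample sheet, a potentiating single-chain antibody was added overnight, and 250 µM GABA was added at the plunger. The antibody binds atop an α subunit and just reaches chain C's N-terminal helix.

Every restraint they want depends on GABA really being in chain C's pocket, and so far its only source is the older model. I have a specific reason to doubt it. The potentiator went in first and touches the subunit carrying that pocket's lid. It could have tilted chain C and closed loop C overnight, leaving the late GABA outside. Neither the distant footprint nor the high concentration excludes this. My working expectation is that chain C's site is shut and vacant while the other is filled.

First, I'll check the full footprint, including glancing contacts, to confirm that the other β is untouched, and recover the exact incubation times.

Next, I'll delete both inherited ligands and refine without symmetry. I'll set the contour where GABA is strong at the untouched subunit and carry that level over to chain C. Crisp side chains around a blank cavity would suggest little or no GABA there.

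I'll measure tilt and lid position against agonist-bound and antagonist-bound structures as a separate exercise. The old model's good fit tells me nothing about what the cavity holds.

I'll also book matched grids with GABA preincubated before the antibody, because the evidence for this kind of exclusion is slight. If chain C fills only in that order, the explanation gains support. If it stays blank, I need to consider competition, negative cooperativity or inadequate local resolution.

Alongside that, I'll ask for antibody affinity with and without GABA, plus washout recordings. Those will describe the coupling, although tighter binding with GABA would not prove that it entered this pocket.

For Friday, I'll supply whichever pocket has its own ligand density, probably the untouched one. Chain C gets pose-based restraints only once a map shows GABA there. Otherwise the chemists could end up designing compounds around contacts we never observed.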